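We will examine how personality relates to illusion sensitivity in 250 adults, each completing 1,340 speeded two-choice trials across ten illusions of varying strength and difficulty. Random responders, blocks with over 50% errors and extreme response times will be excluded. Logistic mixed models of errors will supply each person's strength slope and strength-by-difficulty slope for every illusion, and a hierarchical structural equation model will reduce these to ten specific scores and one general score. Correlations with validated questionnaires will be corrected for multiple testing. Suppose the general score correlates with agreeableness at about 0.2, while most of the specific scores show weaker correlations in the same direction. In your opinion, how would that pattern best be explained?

Each score begins as a percept, becomes a keypress, and is recorded as correct or wrong. Timing is left behind, so cautious and hurried participants can differ despite similar perception. Exclusions then remove gross inattention, although they may also trim some highly susceptible people's blocks. Logistic slopes retain how errors grow with illusion strength, and the structural model keeps what those slopes share.

Could this compression detach scores from performance? It would have to reorder participants substantially, which is unlikely when errors directly express being misled and about 134 trials inform each illusion. Shrinkage and lost detail would usually weaken a correlation, and the scoring never sees agreeableness. Residual differences in effort could contribute, since lapses flatten slopes, but removing random responders limits this, and easy-trial accuracy and median response time offer a check.

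The best explanation is a modest association between agreeableness and the component shared across illusions. Each specific score carries only part of that component, plus its own variance and noise. Illustrative loadings of 0.4 to 0.7 would give correlations of roughly 0.08 to 0.14, all in the same direction, as described. This is one small association, covering about 4% of variance, and it does not establish that personality changes perception.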